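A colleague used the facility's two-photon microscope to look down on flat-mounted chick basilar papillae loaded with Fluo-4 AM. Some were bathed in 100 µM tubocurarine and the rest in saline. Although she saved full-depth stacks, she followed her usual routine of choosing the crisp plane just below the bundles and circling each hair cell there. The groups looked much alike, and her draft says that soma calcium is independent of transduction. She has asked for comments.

The chosen plane cannot support that conclusion. It cuts through the mitochondria and vesicles beneath the cuticular plate, where AM-loaded dye appears to become trapped and stays fluorescent with the channels blocked. Two-photon sectioning does not help, because the unresponsive dye lies in the focal plane itself. A shorter, cooler incubation would only lessen the problem.

Fortunately, she can reuse her stacks. She should make side views along the cells' axes and trace intensity from top to bottom in both groups to see how deep the bright specks go. She should then measure from each cell's midpoint to just short of its basal end, starting deeper in every group if specks intrude. After rejecting extruding cells and splayed bundles, she can express mean intensity relative to saline controls imaged at matching depth and power.

A fall of roughly half or somewhat more would be reasonable there. The base responds despite its distance from the bundle, most likely because the cell hyperpolarizes and voltage-gated calcium channels shut. Bundles, scored on their own, offer a check that the drug worked.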